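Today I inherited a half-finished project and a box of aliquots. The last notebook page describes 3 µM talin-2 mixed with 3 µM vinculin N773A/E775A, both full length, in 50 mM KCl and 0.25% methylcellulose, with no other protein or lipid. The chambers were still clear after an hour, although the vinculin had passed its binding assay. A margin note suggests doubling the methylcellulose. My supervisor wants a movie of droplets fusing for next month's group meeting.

I will leave the crowder alone and fix the vinculin. Passing a binding assay does not make it open enough to condense closed talin. Its tail is held at two places, and N773A/E775A frees only one. I will introduce K944Q, R945Q and K1061Q into that same full-length construct to release the second, then repeat the mixture beside the old protein. Cutting down to D1 would give no droplets, probably because nothing would link the talin dimers. In this low-salt buffer, I expect only the fivefold mutant to give me something to film.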